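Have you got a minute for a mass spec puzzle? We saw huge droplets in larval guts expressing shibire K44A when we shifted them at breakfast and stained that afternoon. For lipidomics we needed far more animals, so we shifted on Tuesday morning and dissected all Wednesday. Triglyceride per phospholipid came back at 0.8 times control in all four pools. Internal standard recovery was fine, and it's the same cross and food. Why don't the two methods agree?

They probably disagree because you sampled different stages of the block. The stained guts had roughly six to eight hours, while the lipidomics guts had 24 to 32. Lipid retention after a dynamin block is transient: droplets fill the posterior midgut by about six hours and are largely gone by 24, possibly because uptake also fails while stores get used up. Triglyceride at or a little below control is therefore plausible by Wednesday, and says little about export. Four consistent pools with good recovery make an analytical fault unlikely.

To check, stain guts at 6 and 28 hours alongside shifted controls, and test feeding with blue food. If the droplets have gone by 28 hours, both methods were right. Repeat the lipidomics at about six hours, shifting batches onto prewarmed food at staggered times so that each has the same induction, and freezing each on dry ice immediately after dissection. You can pool across several days, staining a few siblings each time.

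If the late guts are still packed, suspect fat body contamination, which can swamp gut triglyceride, or a local effect diluted by the whole midgut. Dissect only the affected region and clean it carefully. Also check triglyceride and phospholipid separately per gut in your existing data, since extra membrane would lower the ratio. Raised free fatty acids and diglycerides would suggest lipolysis during collection, which faster freezing should fix.

Before paying for another run, confirm the increase in one early batch by TLC or a glycerol-blanked triglyceride assay. Use that to scale the internal standard, since images won't give you the fold change.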